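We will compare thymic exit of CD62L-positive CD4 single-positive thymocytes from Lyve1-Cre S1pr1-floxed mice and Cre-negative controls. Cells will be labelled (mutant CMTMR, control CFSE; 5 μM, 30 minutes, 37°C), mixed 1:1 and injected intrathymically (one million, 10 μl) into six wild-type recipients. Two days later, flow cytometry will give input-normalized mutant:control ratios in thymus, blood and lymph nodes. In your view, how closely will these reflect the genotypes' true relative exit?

My first thought is that dye and genotype are confounded, so unequal toxicity or altered migration could mimic an exit difference. However, these are ordinary labelling conditions for lymphocytes, and mature thymocytes divide little in two days, so both labels should remain clear. To mimic a severalfold defect, one dye would have to disable most of its cells, whereas I would roughly expect a bias of 10 to 20% at most. Selective death would also lower that population everywhere, while retention raises it in the thymus and lowers it outside.

I also wonder about trafficking after exit. Lyve1-Cre can recombine in blood-forming lineages, so mutant thymocytes may themselves lack S1PR1, which also governs lymph node egress. That could skew blood relative to nodes, but cells lacking the receptor should rarely leave the thymus in the first place, so it should not reverse the result.

I expect the ratios to reflect relative exit well in direction and approximately in size. Impaired mutant exit will give ratios below one in blood and nodes and above one in thymus. The thymic ratio measures cells remaining, so it may shift only modestly and will not be the reciprocal of the others. A dye swap would matter mainly if the difference proved small.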